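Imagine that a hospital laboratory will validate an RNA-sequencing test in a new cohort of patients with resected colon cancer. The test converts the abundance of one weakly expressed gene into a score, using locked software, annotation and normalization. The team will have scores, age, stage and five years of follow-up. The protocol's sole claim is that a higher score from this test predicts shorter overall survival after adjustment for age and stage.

**Question 1. When can one expression source be too little for a survival analysis?**

It can be too little when the claim is about the gene itself and reasonable pipelines disagree about which patients express more of it. This occurs for LHFPL5 in TCGA lung adenocarcinoma and clear cell kidney cancer, and such disagreement can separate a null result from a narrowly significant one. It has not been established as a general property of weak genes. For a claim about a gene, a reasonable safeguard is to choose a primary source beforehand, fit identical models to two standardized sources in the same patients, and report both estimates with their agreement.

**Question 2. Does this laboratory need a second quantification?**

No. The pipeline is locked, and the claim concerns only its score. Every future patient will be scored by that same procedure. Processing the reads another way would produce a different measurement, which the laboratory is not proposing to use. Low expression does not change that reasoning. One prespecified model answers the question.

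**Question 3. How should the validation proceed?**

First, fix the eligibility rules, time origin, score scale, handling of missing data and success criterion before anyone examines outcomes. Second, run every specimen through the locked procedure, applying its existing quality rules and recording failures. Third, link each score to the patient's record, measuring time from surgery to death and censoring survivors at last contact. Fourth, fit the single Cox model containing score, age and stage, and check the proportional hazards assumption. Fifth, exponentiate the score's coefficient to obtain the hazard ratio, and calculate its 95% interval as exp(coefficient ± 1.96 × standard error).

Finally, report that estimate with the assay version and the numbers of patients and deaths. Word the conclusion in terms of the test's score, and accept the claim if the prespecified criterion is met.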